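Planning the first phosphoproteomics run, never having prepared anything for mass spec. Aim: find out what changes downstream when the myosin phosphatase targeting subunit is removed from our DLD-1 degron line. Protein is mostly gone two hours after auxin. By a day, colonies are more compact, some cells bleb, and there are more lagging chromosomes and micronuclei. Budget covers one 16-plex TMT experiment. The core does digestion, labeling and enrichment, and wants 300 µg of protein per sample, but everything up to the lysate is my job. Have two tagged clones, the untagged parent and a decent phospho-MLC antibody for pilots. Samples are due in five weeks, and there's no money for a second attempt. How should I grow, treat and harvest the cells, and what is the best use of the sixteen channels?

I'd harvest at about three hours, before secondary effects accumulate. Give each clone three vehicle and three auxin channels, and the parent two of each, growing replicate pairs on separate days.

Spend two weeks piloting protein yield and blotting MYPT1 and phospho-MLC at 0, 1, 2, 3 and 6 hours. Choose the earliest time showing depletion and a clear phosphorylation rise.

Grow one 10 cm dish per sample to 70% confluence, and add auxin without changing medium. Working dish by dish, rinse twice with ice-cold PBS and scrape into 400 µl of core-approved buffer, typically fresh 8 M urea, 50 mM HEPES pH 8, and protease and phosphatase inhibitors. Never trypsinize the cells or heat urea.

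Sonicate, clarify, measure by BCA and store at −80°C. Prepare spares, and blot every sample before submitting.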